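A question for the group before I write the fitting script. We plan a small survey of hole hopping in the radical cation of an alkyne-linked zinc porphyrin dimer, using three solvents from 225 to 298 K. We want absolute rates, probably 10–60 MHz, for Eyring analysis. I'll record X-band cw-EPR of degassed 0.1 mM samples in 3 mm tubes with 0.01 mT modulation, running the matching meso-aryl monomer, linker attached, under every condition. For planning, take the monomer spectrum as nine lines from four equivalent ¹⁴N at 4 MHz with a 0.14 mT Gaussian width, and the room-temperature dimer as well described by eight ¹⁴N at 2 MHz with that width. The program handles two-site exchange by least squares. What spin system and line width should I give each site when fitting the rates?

The natural model gives each site four ¹⁴N at 4 MHz on the occupied porphyrin and zero coupling to the other four, with the assignments swapping on each hop. The 2 MHz couplings then emerge from averaging and should not be entered. The harder choice is the width, because the fit infers the rate from broadening and will compensate for any wrongly assigned width by changing that rate.

Modulation at 0.01 mT is too small to explain 0.14 mT. Collisions at 0.1 mM should contribute little, oxygen has been removed, and relaxation would give a mainly Lorentzian shape. A Gaussian width in fluid solution most plausibly represents unresolved proton couplings. Those protons exchange just as the nitrogens do. In the fast limit, twice as many protons at half the coupling reduce their contribution by √2, from 0.14 to about 0.10 mT. A fixed Gaussian applied after the exchange calculation cannot reproduce this.

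The room-temperature dimer seems to justify keeping 0.14 mT, but it does not. With 2 MHz spacings, about 0.07 mT, the nitrogen structure is unresolved, and a narrowed proton envelope plus residual exchange broadening could give much the same spectrum. At tens of MHz, that residual broadening is the very signal being measured. Fixing the monomer width therefore risks overestimating the rates by a temperature-dependent amount, distorting the Eyring parameters despite good fits.

Each site should carry the four ¹⁴N at 4 MHz plus explicit protons, or an equivalent distribution of offsets that exchanges with the hole, reproducing the monomer's Gaussian envelope. Only the small residual width should stay outside the exchange, fixed from the monomer in each solvent at each temperature. Confidence in this model is high, but the proton share is inferred, so the rates should be refitted across the range of residual widths the monomer allows and that spread carried into the Eyring errors.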